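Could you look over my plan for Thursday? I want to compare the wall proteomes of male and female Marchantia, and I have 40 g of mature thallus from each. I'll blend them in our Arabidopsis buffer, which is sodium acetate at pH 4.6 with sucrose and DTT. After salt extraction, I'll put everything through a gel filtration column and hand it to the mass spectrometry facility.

A protein list obtained that way could show proteins as absent when oxidized phenolics had merely hindered their recovery or identification. Mature Marchantia browns severely in acidic buffer despite DTT, even though its total phenolics resemble those of plants that give no trouble. Your column won't take the dark material out, so act before you blend. On Thursday, add fresh 10 mM TCEP, a phosphine reductant that works in acid, together with 20 mM DTT and roughly 1% polyvinylpolypyrrolidone. TCEP hydrochloride lowers the pH, so bring it back to 4.6. Light brown extracts are normal.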